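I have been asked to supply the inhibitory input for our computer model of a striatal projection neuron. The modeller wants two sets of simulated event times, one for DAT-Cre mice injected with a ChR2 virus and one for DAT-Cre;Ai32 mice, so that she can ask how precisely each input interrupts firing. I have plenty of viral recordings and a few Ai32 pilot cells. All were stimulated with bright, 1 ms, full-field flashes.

Each set needs a centre and a width, and I should choose them separately. The Ai32 currents will probably start later, presumably because axons with less ChR2 take longer to reach threshold. My first thought is to widen their distribution too. But a strong flash can fire those axons late and still reliably, and a repeated delay adds no spread: SD(L + c) = SD(L). Widening it would build poor precision into her model before she had run it.

So I will measure L, from flash onset to current onset, on single sweeps, check it for drift, and take each cell's mean and standard deviation. The offset c is the average of the Ai32 cell means minus that of the viral cell means. Then I will simulate:

Viral time = viral mean + noise.

Ai32 time = viral mean + c + noise.

Both noise terms get the same small within-cell standard deviation.

The evidence for equal jitter is limited, so I will check that the pilot cells' standard deviations overlap the viral ones. I will also tell her not to assume this for dim light.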